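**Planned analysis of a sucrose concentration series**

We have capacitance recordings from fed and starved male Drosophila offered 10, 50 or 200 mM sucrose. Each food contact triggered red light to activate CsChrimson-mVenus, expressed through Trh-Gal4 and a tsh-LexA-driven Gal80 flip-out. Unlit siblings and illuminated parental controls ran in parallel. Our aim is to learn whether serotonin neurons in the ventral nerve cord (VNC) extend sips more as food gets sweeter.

Attribute any sip lengthening jointly to VNC, lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons until these groups are tested separately. The flip-out removes most brain expression but can spare a few cells in both brain clusters. The SEL cells lie where sugar-responsive neurons are found, so a sweetness-dependent effect labeled "VNC" might originate in the head.

Before interpreting the curves, image mVenus with serotonin co-staining in several flies of the assayed genotype. Tabulate SEL and PLP counts, and list every labeled group in the figure legends.

At each concentration and hunger state, compare activated flies with each control, treating sip duration and inter-sip interval separately. Divide the mean difference by the pooled standard deviation for roughly normal data. Otherwise report P(test > control) − P(test < control).

No curve shape will identify the responsible cells, and the SEL match is only positional. Test that candidate with a selective driver. Reserve the VNC label for an effect that remains in flies whose brains are demonstrably free of the effector.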